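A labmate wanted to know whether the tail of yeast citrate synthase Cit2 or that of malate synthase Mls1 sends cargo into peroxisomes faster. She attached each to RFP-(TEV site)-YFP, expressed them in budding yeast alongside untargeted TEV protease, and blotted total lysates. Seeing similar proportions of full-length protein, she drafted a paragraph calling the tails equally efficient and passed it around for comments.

Put the cells on a confocal microscope and find the RFP before keeping that paragraph. RFP cut from its tag outside the peroxisome remains diffuse, whereas RFP released after entry remains in puncta.

The draft assumes that imported reporter is safe from TEV. However, peroxisomes take in proteins together with their binding partners, and the protease probably accompanies its substrate. This route is inferred and has not been shown directly, but similar lanes can mask about a tenfold gap in import before cleavage. Neither a lysis control nor an import-deficient strain excludes internal cutting.

Keep reporter expression fixed and vary protease about a hundredfold, adding a protease-free control. Check that YFP is always punctate and that RFP is punctate without protease. Choose a common level with measurable red signal in both compartments. Using YFP masks, obtain B, the background-corrected ratio of mean peroxisomal to mean cytosolic RFP. The share imported before cutting is approximately f = Bv/(Bv + 1 − v), taking the peroxisomal share of cell volume, v, as 0.0085. Rank the tails by f.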